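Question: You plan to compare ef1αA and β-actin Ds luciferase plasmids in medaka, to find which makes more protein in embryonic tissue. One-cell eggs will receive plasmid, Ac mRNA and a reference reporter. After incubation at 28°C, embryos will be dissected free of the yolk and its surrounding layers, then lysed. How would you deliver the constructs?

Model answer: Uneven injection volume is the obvious worry, but the reference reporter corrects for it.

Unlike candidates will share one procedure, which can shortchange whichever would do better under another. A standard calcium buffer, for example, exaggerates how weakly a modified polysaccharide binds a lectin. For this to mislead, there must be another setting that improves the output being sought. One-day whole-egg lysates offer one: the promoters tie in the cytoplasm, but ef1αA alone gains about 3.5-fold from yolk injection, with the product lying mainly in the yolk.

Here that compartment is thrown away, and material passes poorly from yolk to embryo, so there is no hidden yield to collect. Inject both constructs into the one-cell cytoplasm as usual, at 10 ng/µL with 100 ng/µL Ac mRNA, and compare the normalized activities.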